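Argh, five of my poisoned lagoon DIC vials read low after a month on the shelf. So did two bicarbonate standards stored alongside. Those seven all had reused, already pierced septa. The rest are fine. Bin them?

Yes, drop those five results and the two standards. They almost certainly lost CO₂ through the old punctures: only the reused septa were affected, and the standards fell too, which points away from anything in the lagoon water. Each vial leaks at its own rate, so you can't use the standards to correct the samples. Exclude any δ¹³C values as well, since escaping CO₂ fractionates what remains. Keep the numbers in your records with the reason, and redo any calibration that used those standards.

The vials with new septa are fine to use. For the missing five, run unpierced duplicates if you have them, and otherwise resample or report the gaps.

For the next batch:

1. Use a new septum on every stored vial, preferably butyl rubber, because silicone lets CO₂ through even when intact.
2. Fill gently from the bottom without trapping bubbles, add the poison and cap promptly. Tighten until snug, as overtightening can buckle the septum.
3. Store the vials cool and dark without freezing, and leave any acidification until shortly before analysis, since it turns all the DIC into CO₂ that can escape.
4. Take duplicates and keep storing standards alongside, comparing them with fresh ones on the day.

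Throw out the remaining pierced septa now, or mark them for practice only, so they can't drift back into the clean supply.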